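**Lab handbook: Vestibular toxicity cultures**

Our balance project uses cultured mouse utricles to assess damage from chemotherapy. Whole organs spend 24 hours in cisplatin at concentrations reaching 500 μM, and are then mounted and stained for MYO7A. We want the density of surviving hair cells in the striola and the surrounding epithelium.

Most protocols count MYO7A-stained bodies, which risks missing living cells. In neonatal cochlea, heavy cisplatin exposure reversibly suppresses this marker, probably by halting translation. Utricles need their own check.

1. Base density on phalloidin-stained bundles or cuticular plates with intact nuclei underneath, because these remain visible when MYO7A fades.
2. Count MYO7A in the same fields. A deficit confined to treated organs signals lost labeling.
3. Rest matched utricles in cisplatin-free medium for 24 hours. Returning signal at constant structural density shows that the cells were there throughout.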